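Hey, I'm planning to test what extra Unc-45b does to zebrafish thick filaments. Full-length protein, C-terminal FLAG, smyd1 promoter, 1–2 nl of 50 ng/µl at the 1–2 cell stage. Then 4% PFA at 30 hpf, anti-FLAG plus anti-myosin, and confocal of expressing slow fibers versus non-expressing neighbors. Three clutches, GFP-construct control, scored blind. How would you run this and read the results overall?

I first ask what comparing neighbours relies on. The logic comes from mosaics of discrete cells, such as fly epithelia or transfected cultures, where the product stays in its own cell and adjacent cells are otherwise equivalent. Muscle could break that through fusion, but embryonic zebrafish slow fibers are mononucleate, and Unc-45b is intracellular. They also form a superficial, parallel layer that is striated by 30 hpf, so this material suits the method well.

Could the FLAG fusion be inactive and compete with native Unc-45b, making lost activity look like excess? The tag would have to disable the chaperone while preserving binding to myosin or Hsp90. It does adjoin the myosin-binding UCS domain, but it is only eight residues, every domain is retained, and the Hsp90-binding TPR domain is at the other end. I think that is unlikely. Too much normal UNC-45 also impairs thick filament assembly in worms, so a defect resembling loss of function wouldn't itself implicate the tag.

I also consider injection damage, since 50–100 pg of plasmid is toward the high end. To explain a phenotype, it would have to affect Unc-45b fibers while sparing GFP fibers at the same dose, which is improbable in normally shaped embryos.

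I'd run it as planned, using the same promoter for GFP, a slow myosin antibody such as F59, and an anti-FLAG from a different species. I'd compare fibers within the same trunk somites, avoid the immature tail, and record A-band regularity against FLAG intensity. I expect strongly expressing fibers to show disorganized or weaker myosin striations, while their neighbours and GFP fibers stay normal. I'd read that as excess Unc-45b disrupting thick filament organization cell-autonomously. Normal striations would mean that the levels reached are tolerated at this stage.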